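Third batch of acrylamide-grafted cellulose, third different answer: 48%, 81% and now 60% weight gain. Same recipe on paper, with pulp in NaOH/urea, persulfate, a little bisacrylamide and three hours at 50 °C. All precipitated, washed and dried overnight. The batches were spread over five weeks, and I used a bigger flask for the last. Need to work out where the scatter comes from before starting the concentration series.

My best bet is inconsistent initiation, from oxygen or ageing persulfate, though three batches can't establish that. I'd consider these in order:

1. Oxygen delays polymerisation, and a bigger flask changes headspace, stirring and warm-up. Fix the flask and volume, sparge with nitrogen for 30 minutes, and initiate at an internal 50 °C under nitrogen.
2. Persulfate deteriorates when damp or dissolved. Make it fresh each time from dry solid.
3. Water, urea and salts add weight. Wash to neutral pH and steady, low conductivity, then vacuum-dry at 50 °C to constant mass. Correct for pulp moisture too.
4. Pulp dissolution varies, and these solutions can gel with age or heat. Use fresh solution made at about −12 °C and check for fibres between crossed polarizers.
5. Warm alkali hydrolyses amide groups, changing mass and water uptake. Keep the time to neutralisation and final pH constant.

Start by redrying all three products, since that's quickest. If the gains converge, it was moisture. Otherwise, rewash a weighed portion of each to check for residues.

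Then run three replicates together from one stock. Agreement within about five percentage points is enough to start the series, in random order with a reference batch each day. If they still scatter, try omitting bisacrylamide, which makes ungrafted polymer unextractable so that it counts as weight gain.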